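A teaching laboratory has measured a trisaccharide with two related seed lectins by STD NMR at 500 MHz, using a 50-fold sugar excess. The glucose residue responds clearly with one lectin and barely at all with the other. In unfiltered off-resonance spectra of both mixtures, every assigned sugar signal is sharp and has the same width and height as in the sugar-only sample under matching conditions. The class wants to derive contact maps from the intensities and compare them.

A hasty map would misclassify a contact as absent if binding had erased its resonance. Whether that can happen here follows from how the signal arises.

A ligand proton receives saturation while bound and carries it into solution. If a fraction s is saturated, I_on = I_off(1 − s), so s = (I_off − I_on)/I_off. This ratio requires a measurable I_off.

Binding also shifts the resonance by Δω, in radians per second. Fast exchange at rate k, with bound fraction p, adds a linewidth of roughly pΔω²/(πk). When that term is large, the peak and its STD sink into the noise, and broadening must be read qualitatively alongside the remaining STD.

Here, all widths and heights match the free sugar's with both lectins. The added term is negligible, so the usual calculation holds. Calculate s for each proton, preferably take its initial build-up slope to reduce longitudinal relaxation bias, and express each value as a percentage of the largest for that lectin. Compare the maps directly. The weak glucose response indicates little contact with the second lectin.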